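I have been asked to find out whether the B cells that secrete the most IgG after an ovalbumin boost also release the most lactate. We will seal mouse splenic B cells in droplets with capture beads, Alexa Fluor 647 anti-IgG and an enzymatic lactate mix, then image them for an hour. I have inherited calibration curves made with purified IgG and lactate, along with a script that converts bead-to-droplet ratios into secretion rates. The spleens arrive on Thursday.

I should run the boosted cells with and without lactate mix, and score whole-droplet fluorescence before calculating any secretion. Live B cells plus the mix can destroy this dye, apparently by oxidation, in anywhere from a tenth to over half of occupied droplets. My cell-free calibrations cannot reveal that, and the script's ratio can hide it.

I will image every ten minutes and calculate loss (%) = 100 × (first intensity − lowest later intensity) / first intensity. My cutoff will be the median loss plus three standard deviations in occupied, mix-free droplets. Anything above it gets flagged and checked for tracking or stitching errors.

Neighboring empty droplets will show photobleaching, and cell-free mix with added lactate will test the reaction alone. In a diagnostic run only, 10 mM N-acetylcysteine, given for 30 minutes beforehand and in the droplets, should bring flagging back to baseline.

I will report the flagged fraction per condition and mark those cells' IgG unmeasurable. Simply dropping them would favor low lactate producers, distorting the very relationship I want. I will gauge the bias by comparing unflagged cells' secretion with the mix-free run, which will supply the population IgG figures if fading is common.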